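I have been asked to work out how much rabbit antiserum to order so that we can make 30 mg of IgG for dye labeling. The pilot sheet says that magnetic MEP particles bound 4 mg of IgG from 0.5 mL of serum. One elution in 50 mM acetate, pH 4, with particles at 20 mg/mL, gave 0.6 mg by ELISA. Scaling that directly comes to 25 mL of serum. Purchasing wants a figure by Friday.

Before ordering, I need to repeat the elution with 0.5 M total acetate, still at pH 4 and 20 mg/mL, mixing for ten minutes. Weak buffer can strand most antibody on particles this concentrated, and a lower pH may not free it. If roughly three quarters comes off, I need about 5 mL of serum, plus a margin for removing the extra contaminants. That estimate holds only if I keep the same particle concentration when scaling up. Experience elsewhere is mixed, so I will base the order on my own ELISA and gel.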